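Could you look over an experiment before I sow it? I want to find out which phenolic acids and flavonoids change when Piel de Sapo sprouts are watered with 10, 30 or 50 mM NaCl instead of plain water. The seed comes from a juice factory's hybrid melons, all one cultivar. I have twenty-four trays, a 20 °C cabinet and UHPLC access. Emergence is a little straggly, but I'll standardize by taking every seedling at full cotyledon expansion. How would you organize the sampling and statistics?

Straggly trays produce their harvest in installments, and salt can move seedlings from the first into the second. Those installments may look equally mature yet differ severalfold in particular phenolics, often beyond anything your doses will do. They can also react differently to salt. One extract per tray would entangle all of this, so the essential thing is to sample early and late cohorts separately and carry that distinction into the statistics.

1. Run about 200 seeds ahead of time and use their readiness dates to set two windows. Scale your sowing so that even the lesser cohort gives roughly 0.1 g of dry material per tray.
2. Try day 6 for the first pick, removing only fully expanded seedlings and leaving the others to grow. Return on day 14 with the same standard, and count but reject anything overgrown. Allow the two higher doses an extra day or two. Without distinct flushes, collect daily and assign picks to your preset windows.
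3. Give each cohort from each tray its own bag through counting, weighing, freezing and freeze-drying. Keep the organs consistent, and measure roots and shoots, as latecomers can be much shorter.
4. Analyze every compound and class with dose, cohort and dose × cohort as fixed effects. Add tray as a random effect, since you still have six replicates per dose. Don't rely on summed phenolics, where gains and losses can offset each other.
5. Present a dose response for each cohort, together with its share of the harvest.
6. For an overall figure, weight the early and late concentrations by dry mass: C = (1 − w)E + wL, with w the late share. Repeat using the plain-water w. The gap between the answers is the contribution of the altered mix.

A cohort difference won't reveal whether germination speed, longer exposure or genetics caused it. There is also little evidence on how widely the pattern holds, so include salt in your preliminary run and assay both cohorts. If their profiles and responses agree, one sample per tray will do.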